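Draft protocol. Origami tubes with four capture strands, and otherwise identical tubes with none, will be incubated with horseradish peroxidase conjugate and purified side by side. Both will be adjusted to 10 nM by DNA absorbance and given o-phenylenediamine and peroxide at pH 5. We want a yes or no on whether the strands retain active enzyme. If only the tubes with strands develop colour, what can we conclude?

Comments. Residual free enzyme is the obvious objection, but it would colour the strandless preparation too.

The samples are measured out by their scaffold, which says little about the activity of its cargo. Incomplete filling, and possibly confinement, can leave open tubes about fivefold below free conjugate in this assay. Reports conflict, with well-loaded closed cages reaching almost tenfold above free enzyme under other conditions, so check your own ratio whenever a dose must match free enzyme.

This question involves no such match. Slowing could hide retained enzyme and acceleration could make it more conspicuous, but neither could produce activity from enzyme that isn't there. The supposed result would mean yes.

1. Load and purify both preparations as drafted.
2. Read them together against a substrate blank.
3. If only the tubes with strands develop colour, report that the strands retain active enzyme.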